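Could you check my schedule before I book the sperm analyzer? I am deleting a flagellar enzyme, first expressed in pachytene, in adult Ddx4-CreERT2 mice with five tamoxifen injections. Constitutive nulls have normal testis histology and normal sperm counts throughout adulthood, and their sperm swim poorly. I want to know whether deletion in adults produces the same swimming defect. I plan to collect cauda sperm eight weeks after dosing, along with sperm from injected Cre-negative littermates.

Keep your eight-week date. A long wait causes trouble when germ cells need the gene to survive or advance, because the deficient ones disappear and leave those that escaped deletion. Your nulls make normal numbers of sperm, so cells without this enzyme complete development and reach the epididymis. You have no reason to run a series of early harvests.

What sets your schedule is transit time. Mouse spermatogenesis takes about five weeks, and passage through the epididymis adds one to two more. Sperm collected a few days after dosing would have made their enzyme before you gave any tamoxifen. By eight weeks, most should descend from cells that were spermatogonia during treatment.

Collect both genotypes in the same sessions, using the same medium, temperature and swim-out time. Record sperm concentration, progressive motility and velocity with the genotypes concealed. Stain an aliquot from each male for the enzyme, since recombination varies between animals. Then compare the groups, treating each mouse as one replicate.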